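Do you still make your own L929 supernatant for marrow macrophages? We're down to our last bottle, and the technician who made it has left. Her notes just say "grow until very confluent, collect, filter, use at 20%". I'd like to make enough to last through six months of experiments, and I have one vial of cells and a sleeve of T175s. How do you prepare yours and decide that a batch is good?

I'd bank the cells first, then make one large pooled batch and test it against your remaining bottle.

1. Thaw into high-glucose DMEM with 10% FBS and glutamine. Expand, test for mycoplasma and freeze five to ten early vials.
2. Work out the volume. At 20%, a weekly prep using 150 mL of medium needs about 800 mL of supernatant over six months, so make 1 to 1.5 litres. That means roughly 10 to 15 T175s harvested twice, so you may need more flasks.
3. Seed about a million cells per flask in 50 mL and leave for seven to ten days without feeding, until several days past confluence. Orange medium and some rounded cells are normal, but collect before the sheet lifts.
4. Add another 50 mL and collect again after a week. Spin each harvest at 500 g for ten minutes, pass through a 0.22 µm PES filter and refrigerate.
5. Pool everything and freeze 40 mL aliquots, preferably at -80°C, although -20°C is fine for six months. Use within two weeks of thawing.

To test it, split one marrow prep between 10%, 20% and 30% new supernatant, 20% old supernatant and none. Plate about four million cells per 10 cm non-treated dish in 10 mL, add 5 mL on day three or four, and harvest on day seven.

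A good batch matches the old one for yield and morphology, typically giving several million adherent cells per dish, over 90% positive for both CD11b and F4/80. Very little should survive without supernatant. Use the lowest concentration that gives full yield, and check your usual functional readout before switching. If it needs more than 30%, I'd remake it.

Allow about five weeks including testing, and freeze 20 mL of the old bottle today as your reference. Recombinant M-CSF at 20 ng/mL will cover any gap, but keep to one source within an experimental series.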